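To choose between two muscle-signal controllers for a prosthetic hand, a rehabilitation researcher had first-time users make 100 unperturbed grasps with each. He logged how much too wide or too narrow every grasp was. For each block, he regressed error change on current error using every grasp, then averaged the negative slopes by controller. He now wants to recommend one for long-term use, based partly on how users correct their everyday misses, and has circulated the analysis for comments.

These averages cannot yet support a recommendation. Newcomers must learn how muscle effort maps to hand opening, and their large, same-signed opening errors dominate each regression. A controller that is initially less intuitive could receive a lower rate even if practised users correct equally with both.

Redo every user's blocks separately. Fit a bisquare, intercept-only regression to the last ten signed errors, and calculate the 95% interval width as 2·t(0.975, n−1)·SE, for n grasps with standard error SE. Work backward one grasp at a time through the entire block, and take the window giving the smallest width. Within it, robustly regress error change on current error with an intercept. Compare controllers on the negative slopes, giving intervals and the grasps used.

This rule is supported mainly by simulations and always picks something. Check that each window is reasonably long, flat and near zero, and that starting later changes little. If users never settled, collect more practice. Finally, independent noise scores about one, so consult shuffled errors before calling a higher rate better.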